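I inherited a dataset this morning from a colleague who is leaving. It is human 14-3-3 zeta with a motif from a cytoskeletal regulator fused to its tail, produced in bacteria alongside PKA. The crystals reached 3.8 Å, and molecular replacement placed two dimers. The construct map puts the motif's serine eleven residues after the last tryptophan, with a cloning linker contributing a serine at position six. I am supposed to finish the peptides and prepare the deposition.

Before copying a standard peptide, I need to know whose phosphate this is. Serine six has the motif's arginines just downstream. PKA might modify it, and bound backwards it would resemble the intended site in a map this coarse.

The tether is my best evidence. I will calculate peptide-free maps, remembering that an isolated peak could be sulfate, and locate every nearby C-terminal tryptophan, including those of symmetry mates. At 3.5 Å per residue, serine six reaches about 21 Å and serine eleven about 38 Å, measured between alpha carbons. A gap well beyond 21 Å eliminates six. A shorter one settles nothing, since tethers loop. I must then trace and count, noting which end of the groove the chain enters. Continuous density with room for only six residues would point to the linker.

For each groove, I will refine feasible candidates identically in both directions and compare omit density and geometry. If they tie, I will deposit only backbone and phosphate. Reversal is thinly documented, so I would test it by changing serine six to alanine.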